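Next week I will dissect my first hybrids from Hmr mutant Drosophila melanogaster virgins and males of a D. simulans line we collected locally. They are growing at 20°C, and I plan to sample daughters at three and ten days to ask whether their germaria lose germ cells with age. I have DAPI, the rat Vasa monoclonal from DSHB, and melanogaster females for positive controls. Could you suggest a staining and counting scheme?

Get a different primary antibody before you dissect. Yours detects Vasa from melanogaster but not from simulans. In hybrid germaria and stage 2–3 chambers, only simulans Vasa has been found, with the melanogaster protein arriving afterward. You could score nearly all occupied germaria as empty and lose any real age effect. Neither your positive controls, nor glowing older chambers, nor a whole-ovary blot would warn you, as all contain melanogaster Vasa.

First, try a candidate polyclonal on both parental stocks, and accept it only if germaria stain in each. Begin with a 30-minute fixation in 3.7% formaldehyde and a 1:500 dilution, then adjust for your serum.

Second, choose microscope settings while viewing hybrid germaria. The simulans protein can be scarce in hybrids, and settings suited to bright controls may hide it.

Third, co-stain with your monoclonal at both ages. If N germaria are positive with the polyclonal and M of those are negative with the monoclonal, its miss rate is M/N. The expression delay is unexplained and has been described only qualitatively in young females of one cross, so your wild line and older flies may differ.

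Fourth, confirm emptiness with Traffic jam, which labels somatic cells, and alpha-spectrin. Round spectrosomes indicate stem cells or cystoblasts, and branched fusomes indicate cysts. Differentiating cells can occupy the tip, so a stem cell needs both a spectrosome and a place in the niche.

Finally, use the polyclonal to calculate occupied germaria divided by all germaria scored at each age. Select ovaries the same way both times, and state that rule and the antibody. Collect plenty of females, since many may lack developed ovaries and true depletion is likely to be heavy. Describe any monoclonal-only negatives as lacking detectable melanogaster Vasa, and repeat the stain before calling them losses.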